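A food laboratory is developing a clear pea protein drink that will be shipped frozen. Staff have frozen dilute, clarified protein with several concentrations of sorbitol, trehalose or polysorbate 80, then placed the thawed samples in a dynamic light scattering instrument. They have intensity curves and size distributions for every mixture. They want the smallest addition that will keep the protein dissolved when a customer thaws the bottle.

The customary choice is the lowest dose that stops scattering from rising, but this confuses an end to particle growth with recovery of protein.

To see why, let freezing and thawing convert a fraction f of the protein into large aggregates before recording begins. Roughly, intensity is I = c[(1 − f)s + fS], where c is total concentration, and s and S are scattering per unit mass of dissolved and aggregated protein. Because S greatly exceeds s, aggregates dominate. If they subsequently just merge, dI/dt ≈ cf(dS/dt). An additive that halts merging makes this slope zero whether f is tiny or almost one.

We therefore need an independent measure of f. Centrifugation removes the aggregates, leaving protein absorbance A = (1 − f)A₀, where A₀ belongs to never-frozen material. Hence f = 1 − A/A₀, and the procedure follows.

1. Freeze sorbitol and trehalose series from well below 1 mM to hundreds of millimolar, with an additive-free control. Test polysorbate around 0.2–0.8 mM. Low doses sometimes help, but dose alone predicts nothing certain.
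2. Thaw, centrifuge and calculate f, using matched blanks. Prefer an ultracentrifuge, as a benchtop spin may remove less. Choose the dose where f reaches zero. This step decides the formulation, even if it overturns the scattering order.
3. Describe growth by fitting initial rates to v/v₀ = 1/[1 + (L/L₅₀)^h], with v₀ the untreated rate, L the dose and h the steepness. L₅₀ only halves the rate and is not a protective dose.
4. Examine the earliest radii. A stationary population near a micron has already aggregated. Number-weighted distributions can hide it by favoring small particles.
5. Examine the dissolved protein by sedimentation velocity, calorimetry or circular dichroism, since its assembly or folding may have changed.

Experience with this approach rests mainly on dilute enzyme solutions, so establish the dose in the actual drink under its shipping conditions.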